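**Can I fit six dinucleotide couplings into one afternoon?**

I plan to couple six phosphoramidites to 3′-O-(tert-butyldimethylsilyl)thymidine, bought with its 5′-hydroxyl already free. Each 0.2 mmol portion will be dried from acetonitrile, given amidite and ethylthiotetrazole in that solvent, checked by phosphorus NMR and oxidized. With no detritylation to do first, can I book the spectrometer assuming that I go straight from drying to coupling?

**Best answer**

Your timetable gains from leaving out a step, so ask whether that step would do anything besides deprotect. A treatment can also leave a reactant in the form that the next reaction needs.

That matters for nucleoside H-phosphonates isolated as triethylammonium salts. They may barely dissolve in acetonitrile, and dichloroacetic acid followed by pyridine helps even with no trityl present, probably by changing the salt form.

For that to apply, though, there has to be a salt. Your nucleoside has a silyl ether at the 3′ position and is neutral, with no counterion to replace. You are also supplying an activator, so you need none left over from an earlier step.

Book the time as planned. Dry all six portions together, stagger the amidite additions to match the NMR slots, and oxidize each after its spectrum.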